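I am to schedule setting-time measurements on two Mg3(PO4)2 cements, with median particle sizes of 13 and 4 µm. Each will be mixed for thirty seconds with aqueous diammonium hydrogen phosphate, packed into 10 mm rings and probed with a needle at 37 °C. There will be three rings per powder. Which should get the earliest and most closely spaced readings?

My instinct is that more surface means faster reaction, although increasing one driver can backfire if it cuts off another requirement. In water-free glycerol pastes, fine powder converts no further and gives dittmarite at the expense of struvite, probably because water struggles to enter from outside.

That explanation needs water to travel inward through the packed powder. My mixing liquid is aqueous, so the grains are wet before they reach the ring, and ordinary dissolution kinetics are the right guide.

I will expect the 4 µm cement to set sooner. I will mix its replicates one at a time and probe them at short intervals, starting straight after filling.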